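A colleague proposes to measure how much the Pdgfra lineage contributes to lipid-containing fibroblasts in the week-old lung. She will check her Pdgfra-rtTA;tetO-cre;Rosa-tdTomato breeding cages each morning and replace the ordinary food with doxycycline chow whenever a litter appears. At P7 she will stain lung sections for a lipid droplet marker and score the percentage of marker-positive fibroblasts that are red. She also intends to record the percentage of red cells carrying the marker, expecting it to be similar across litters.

The plan needs a direct dose for the pups. Working experience with this strain is that changing the mother's food alone leaves far fewer lung mesenchymal cells labeled than also injecting her litter. Poor transfer into milk is one possible reason, and slow accumulation in the dam is another. Injecting the pups helps in either case, whereas injecting the mother would still rely on milk. As written, the plan risks understating the lineage's contribution.

On the day of birth, she should weigh each pup and administer 100 mg/kg doxycycline in one intraperitoneal injection. A 1.7 g pup needs 17 µL of a 10 mg/mL solution in sterile saline. She should use a 30-gauge or finer needle, watch for leaks, and provide the dam with 625 mg/kg chow from then until collection.

Consistent marker percentages among red cells would not demonstrate good coverage, because a sparsely labeled population can have the same composition. She should count how many Pdgfra-expressing cells are red out of the total, and include undosed controls of that genotype.

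I recommend proceeding once the P0 injection and these checks are added.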